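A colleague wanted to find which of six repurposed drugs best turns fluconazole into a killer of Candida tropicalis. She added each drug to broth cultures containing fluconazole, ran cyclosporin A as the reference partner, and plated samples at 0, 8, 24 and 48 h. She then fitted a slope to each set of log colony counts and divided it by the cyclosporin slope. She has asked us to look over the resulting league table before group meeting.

Repeat the experiment out to 72 h and order the drugs by the viable cells left at that time. A slope describes how quickly cells die at first, but it cannot tell you whether the survivors will resume growing. In C. albicans, fluconazole plus cyclosporin A can look strong after one day and be proliferating after three, while a partner that matched it early holds counts at the detection limit. Dividing by the cyclosporin slope therefore scores each drug against a response that may not last.

First, read the MIC of fluconazole alone at 24 and 72 h. A rise of more than twofold indicates tolerance, the slow growth above the MIC that the partners are meant to abolish. Without that rise, this comparison may say little.

Start replicate cultures near 10⁵ CFU/ml, with untreated and single-drug controls. Keep cyclosporin as an early reference, and consider fluconazole plus brefeldin A as a reference for lasting killing. Sample at 0, 24, 48 and 72 h, even from cultures that seem cleared. Wash the cells, restore the original volume and spread 100 µl undiluted on drug-free agar, which detects 10 CFU/ml. Plate a wide dilution series too, so that regrown cultures remain countable.

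Rebuild the table on net kill, log₁₀(CFU at 0 h) − log₁₀(CFU at 72 h), calling three logs fungicidal. Add separate columns for 24 h killing and for rebound, log₁₀(CFU at 72 h) − log₁₀(lowest CFU), judged against replicate scatter. Drugs that leave no colonies are tied, although larger plated volumes or lower partner doses may separate them. Run longer if the order is still shifting.

Confirm the leaders in a 72 h dose matrix, spotting 2 µl of each resuspended well onto drug-free agar and incubating for 24–48 h. Blank spots support killing without proving sterility. The evidence for regrowth is narrow and comes from C. albicans, so her own late plates must show whether C. tropicalis does the same.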